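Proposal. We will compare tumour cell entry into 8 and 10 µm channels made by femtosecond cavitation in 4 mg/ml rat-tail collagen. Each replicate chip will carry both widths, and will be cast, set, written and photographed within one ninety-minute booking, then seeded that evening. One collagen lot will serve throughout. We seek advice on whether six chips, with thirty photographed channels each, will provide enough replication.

Review. Variation between collagen lots is the obvious objection, and your use of a single lot removes it.

The sample size, though, counts openings that are forced into a brand-new gel and recorded while gas may still be propping them up. Such openings can vanish with the gas, probably because the network has not yet gained enough strength.

Your booking puts writing directly after gelation, when channels in this collagen close as the bubbles collapse. As bubbles can remain for two hours, the photographs might show 180 channels when few or none survive until evening. Poor entry at both widths would then be read as cell behaviour, and more chips would not correct it.

Please split each replicate over two days. Cast and set on the first, keep the gel hydrated for about 24 hours, and write on the second, with doses calibrated in equally aged gel. This wait gives stable channels, although the evidence is qualitative and supplies no yield for your calculation. Once the bubbles have cleared, measure widths by confocal reflectance and perfuse 0.5 µm beads before seeding. Count only channels that pass beads, and choose the number of chips from the chip-to-chip variation in a pilot made this way.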